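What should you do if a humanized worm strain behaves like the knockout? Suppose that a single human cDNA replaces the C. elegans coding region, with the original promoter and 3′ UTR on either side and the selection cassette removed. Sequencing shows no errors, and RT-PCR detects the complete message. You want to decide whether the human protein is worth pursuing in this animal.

Do not rule out the protein yet. Human PTEN at daf-18 can pass both checks and fail in this configuration, while rescuing at least partly in another. For other genes, that precedent is a reason to test the construct.

Rebuild the allele with the native promoter driving GFP::T2A and the in-frame cDNA, followed by a stop codon, the unc-54 3′ UTR and the loxP-flanked selection cassette (neomycin resistance and pharyngeal GFP). Keep the cassette this time. Make these changes together, because it is not known which one matters. Preserve the original UTR when its regulation is essential or is your subject.

Score the new strain on the same day as wild type and a null made with the same guide and arms. Clear partial recovery counts as rescue.

For a gene that still fails, try array overexpression in the null's relevant tissue. A positive result supports further work on expression without assuring single-copy rescue, and a negative one calls for checking the protein. Postpone variants until the reference knock-in works.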